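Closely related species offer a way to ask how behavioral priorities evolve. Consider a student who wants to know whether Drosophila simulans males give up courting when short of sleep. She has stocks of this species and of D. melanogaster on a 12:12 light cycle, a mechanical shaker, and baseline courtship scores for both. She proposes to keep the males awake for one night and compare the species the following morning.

One night makes a poor benchmark, since even melanogaster courts almost normally afterward. Its courtship declines when those twelve hours end four hours after dawn, and drops severely after sixteen hours. Whether simulans behaves similarly needs a pilot.

For each species, compare undisturbed males with two treatments, both ending four hours after dawn: sixteen hours of shaking at 15 seconds per minute, and eight hours at 30. Test all groups half an hour later. Total agitation and recovery time are equal, so poorer courtship after the longer window implicates extended wakefulness.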